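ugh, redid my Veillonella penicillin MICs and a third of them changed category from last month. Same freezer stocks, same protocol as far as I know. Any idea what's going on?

My best bet is ordinary MIC scatter around the breakpoint. Veillonella penicillin MICs often sit near the cutoffs, and one doubling dilution either way is normal. With CLSI calling 0.5 mg/L susceptible, 1 intermediate and 2 resistant, that can easily move a third of a collection.

Before repeating anything, line up both sets of raw MICs and the control results. Check that you used the same breakpoint table and, if using strips, rounded up to the next doubling dilution both times. If about 90% agree within one dilution and the changes go both ways, nothing is wrong. Report the MICs and flag the borderline isolates.

If they mostly moved one way, suspect growth or inoculum first. Veillonella forms faint lawns, so oxygen exposure, older plates or an early read can lower the apparent MIC, while a heavy inoculum or late read raises it. A hardy Bacteroides control can pass despite this. If they all rose and the control did too, suspect degraded penicillin and use new strips or a freshly made solution. A new agar lot or a different person reading hazy endpoints can also shift a whole run. Big jumps in just a few isolates point to mixed cultures or mix-ups, so restreak and re-identify those.

To settle it, take about six that changed and two that didn't, and subculture twice from the freezer. Test in triplicate from separate McFarland 1 suspensions on pre-reduced, supplemented Brucella blood agar if using strips, comparing old and new lots if you have both. Get the plates anaerobic within 15 minutes, include an indicator and a control with an on-scale penicillin range, and read at 48 hours. Photograph them and have someone else read them blind.

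If the replicates agree within a dilution, use the median and apply that rule across the collection. If they still wander, use reference agar dilution with every isolate in one run, or send the ones that matter out.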